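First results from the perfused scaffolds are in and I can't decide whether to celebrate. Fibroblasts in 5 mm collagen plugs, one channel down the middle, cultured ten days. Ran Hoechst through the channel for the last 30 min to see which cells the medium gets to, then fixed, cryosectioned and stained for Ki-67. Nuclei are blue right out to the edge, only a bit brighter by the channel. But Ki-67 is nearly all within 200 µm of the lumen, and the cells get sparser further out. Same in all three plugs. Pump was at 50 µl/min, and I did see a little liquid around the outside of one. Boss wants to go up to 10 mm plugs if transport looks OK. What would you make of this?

I'd hold off on 10 mm. Proliferation confined to 200 µm from the lumen, with cells thinning beyond it, is the classic pattern of oxygen or nutrient limitation, and I'd trust that ten-day record over the Hoechst.

The blue edge is itself suspicious. Hoechst binds DNA as it travels, so 30 minutes of diffusion should give a steep gradient, rather than nearly even staining over 2 mm or more. My first guess is that it spread during the Ki-67 staining. Hoechst can stay in place through fixation and sectioning, then reach all nuclei once the section is wetted, probably because leftover dye enters cells that are now all permeable. Whether it does so in your collagen needs testing. Check also that your mountant doesn't contain DAPI, which would explain it outright. Next, given the liquid you saw, dye may have leaked around the fittings and stained from outside, and a thin film would be easy to miss on the other two. The last possibility is real flow through the collagen, but even then, dye arriving doesn't mean enough oxygen does, because cells consume it on the way.

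To separate these, repeat the pulse on two plugs with fluorescent dextran added, watching where liquid emerges and comparing outflow with the 1.5 ml you pump in. Dye at the fittings means they need resealing, while even weeping suggests flow through the gel. Flush for five minutes, freeze unfixed straight away, and image sections dry, with no buffer, mountant or coverslip. Then put the same sections through your usual staining. If a tight ring becomes widespread blue, processing is responsible, and from now on you should record Hoechst dry and align the Ki-67 image to it by the lumen and edges. If you have unstained sections left from this run, try that today.

In the repeat run, perfuse 200 µM pimonidazole for the last two hours and stain for it to test hypoxia directly. Section a day-one plug too, to rule out uneven seeding. If the outer cells are alive and not hypoxic, they may just be quiescent, as fibroblasts in collagen often are.

You can tell your boss that perfusion reproducibly supports growth near the channel, which deserves a small celebration. A wider plug will probably need multiple channels, roughly 400 to 500 µm apart, or flow driven through the matrix.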